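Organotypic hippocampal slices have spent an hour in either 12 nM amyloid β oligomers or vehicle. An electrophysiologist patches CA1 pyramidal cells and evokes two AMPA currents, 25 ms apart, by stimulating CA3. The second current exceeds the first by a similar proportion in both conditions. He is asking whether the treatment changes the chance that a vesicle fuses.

Each current reflects release multiplied by receptor responsiveness, so

current ratio = release ratio × responsiveness ratio.

Opposing shifts can cancel, so equal current ratios cannot establish equal release. Low oligomer concentrations can raise release, while higher ones can lower it. Therefore, measure fusion directly with pHluorin or FM1-43 imaging.

Receptors desensitized beforehand could supply the cancelling shift, but this remains unreplicated, and whether desensitization usually reduces the ratio is contested. As a secondary check in your slices, block it with cyclothiazide in both conditions, including time-matched controls without the drug.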